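A cytometrist whose stain detects the protein LRRK2 in human immune cells would naturally expect it to work in mice. Yet normal mouse cells can look just like knockouts, probably because they contain less protein. Extra gene copies bring the signal into view.

Similarly, a growth-inhibiting gene can seem harmless in mycobacteria when an inducer only partly lifts its repression. Without the repressor, enough protein accumulates to prevent colonies. In both cases, falling short of a threshold passes for absence.

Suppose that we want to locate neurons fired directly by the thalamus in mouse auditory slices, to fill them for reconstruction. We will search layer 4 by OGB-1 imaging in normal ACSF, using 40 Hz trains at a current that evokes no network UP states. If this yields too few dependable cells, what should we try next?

Here the quantity that may fall short is synaptic drive, so good candidates would be passed over as unresponsive. Unlike extra gene copies, though, extra current swamps the readout by setting off the whole network.

In this preparation, on limited evidence, UP states often arise at currents too low for short-latency spiking. A setting that avoids them therefore sacrifices direct responders, so restrain the network through the bath instead.

1. Raise the current until UP states occur on consecutive trials in normal ACSF.
2. Wash in phosphate- and sulfate-free ACSF with 4 mM CaCl₂ and 4.2 mM MgCl₂.
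3. Confirm that UP states disappear and the early field potential is preserved. If bursts persist, lower the current and recheck both solutions.
4. Map in the high-divalent solution, then patch candidates, accepting latencies below 10 ms with jitter below 1 ms.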